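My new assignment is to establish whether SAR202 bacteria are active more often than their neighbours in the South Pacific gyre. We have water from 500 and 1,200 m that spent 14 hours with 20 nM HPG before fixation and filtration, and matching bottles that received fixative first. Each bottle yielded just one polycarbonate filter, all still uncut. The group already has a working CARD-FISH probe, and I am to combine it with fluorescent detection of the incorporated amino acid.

Normally I would embed everything, click with standard azide and count on the filter, but that would bury my faintest cells. Early agarose means around double the background, and that azide could cost me half my positives. If SAR202 is dimmer than its neighbours, I could even manufacture a difference.

The click therefore goes first. Unembedded wedges get 10 µM Alexa Fluor 488 picolyl azide in 300 µl of freshly prepared copper cocktail, for 30 minutes, covered, at room temperature. Once they are washed three times and dried, I can add 0.1% low-melting agarose, permeabilise and hybridise in another colour. Finally I'll let them dry onto 3% gelatine, cells downward, and pull away the polycarbonate. This works even after embedding and leaves about a third of the background.

I'll compare labelled fractions among probe-positive and probe-negative DAPI cells, using a single long exposure and a threshold excluding over 98% of killed cells. I can't assume the whole sequence preserves cells and signal, so one wedge goes through first, counted before and after.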